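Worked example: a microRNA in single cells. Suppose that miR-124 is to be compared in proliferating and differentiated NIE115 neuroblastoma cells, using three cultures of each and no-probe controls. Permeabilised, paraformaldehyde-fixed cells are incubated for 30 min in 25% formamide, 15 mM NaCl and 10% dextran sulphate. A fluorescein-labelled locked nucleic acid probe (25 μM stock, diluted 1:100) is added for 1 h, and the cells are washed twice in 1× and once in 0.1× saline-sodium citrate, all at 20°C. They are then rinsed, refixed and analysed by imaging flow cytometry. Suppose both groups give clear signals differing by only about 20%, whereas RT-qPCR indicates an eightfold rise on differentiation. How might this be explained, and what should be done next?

At face value, miR-124 barely changes on differentiation. However, locked nucleic acid probes bind so tightly that they are usually hybridised at roughly 50–55°C. At 20°C, even with formamide and low salt, 250 nM probe can remain on partly matched RNA. This shared background would compress the difference, and no-probe controls reveal only autofluorescence. If background were about 34 units, a true rise from 1 to 8 would read as 35 to 42, just 20%.

Repeat with hybridisation and stringent washes at around 50–55°C, titrating the probe and including scrambled-probe and miR-124-negative cell controls. The fluorescence is probably mostly nonspecific, and the eightfold rise is the better estimate.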